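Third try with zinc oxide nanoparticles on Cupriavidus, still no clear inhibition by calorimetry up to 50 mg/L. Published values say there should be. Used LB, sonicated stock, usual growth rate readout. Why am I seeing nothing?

My best bet is that LB is protecting the cells. Much of zinc oxide's toxicity comes from dissolved zinc, which peptides and phosphate in LB bind, while the salt makes the particles clump. Even fully dissolved, 50 mg/L gives only about 0.6 mM zinc, which many bacteria tolerate in rich medium.

These are the causes I'd consider, in order:

1. Too little zinc is available. Switch to a Tris or MOPS minimal medium with gluconate and low phosphate, and check whether the published values came from minimal medium or exposure in water.
2. Your strain is resistant. C. metallidurans CH34 has efficient zinc efflux and tolerates millimolar levels. If that is your strain, raise the dose or compare it with the plasmid-free derivative AE104.
3. The particles are settling in the unstirred ampoules. Sonicating the stock won't prevent aggregation in broth. Disperse them freshly in water, dose immediately before loading, and watch a spare vial for sediment.
4. Growth rate is missing the effect. Zinc can lengthen the lag or kill part of the inoculum, after which the survivors grow normally, so check your existing traces for a delay. The early rate can also stay put when a metal alters a later phase, or shifts maximal rate and apparent nutrient affinity in compensating directions. Whether zinc does that here is uncertain, so before rerunning, plot heat flow against cumulative heat and compare each peak or shoulder with the control. If they change with dose, fit those two parameters for each phase, bearing in mind that oxygen limitation also shapes the later curve.

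The quickest way to separate the first three is to run zinc sulfate alongside the particles in both LB and minimal medium. Try 0, 10, 50, 150 and 500 mg/L zinc oxide, with matching zinc sulfate at about 0.12, 0.6, 1.8 and 6 mM. Use a small inoculum, around 100,000 cells/mL, and include a sterile particle blank.

Inhibition only in minimal medium implicates LB. If the salt inhibits but the particles don't, poor dissolution or settling is responsible. If neither changes any part of the curve in either medium, resistance is likely, and a sensitive strain such as E. coli K-12 makes a useful positive control.

If calorimetry still shows nothing, reproduce the published conditions in shaken flasks and use plate counts, since the particles interfere with optical density.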